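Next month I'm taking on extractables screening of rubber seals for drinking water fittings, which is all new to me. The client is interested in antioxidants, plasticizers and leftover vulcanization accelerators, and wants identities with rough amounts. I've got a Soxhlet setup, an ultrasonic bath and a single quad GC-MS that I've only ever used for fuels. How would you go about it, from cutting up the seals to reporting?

I'd use ultrasonic extraction in dichloromethane followed by full-scan GC-MS. First agree with the client that this screens what is in the rubber, since drinking water approval requires separate migration testing. Ask for the rubber type and cure system too.

- Cut seals into 1 to 2 mm pieces with a clean blade. Use glass and PTFE throughout, as plastics and gloves shed the same additives.
- Sonicate 0.5 g in 10 mL for 30 minutes in a fume hood, keeping the bath cool. Repeat and combine. Prepare duplicates, a procedural blank and a spiked sample.
- Add an internal standard such as deuterated phenanthrene, filter, and start with a 1:20 dilution, aiming for about 5 µg/mL of standard in the vial. Plasticizers can be present at percent levels. If polymer dissolves, precipitate it with methanol.
- Use a 30 m 5% phenyl column, 1 µL splitless at 280 °C, and helium at 1 mL/min. Ramp from 40 to 320 °C at 10 °C/min, column limit permitting, hold for 15 minutes and scan m/z 35 to 700.

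Fit a fresh liner and run blanks to check for fuel residues, then an alkane mix for retention indices. Extender oil often produces a large hump, and the free AMDIS software helps find additives beneath it.

Accelerators are the main trap. Thiurams, dithiocarbamates and sulfenamides largely decompose during curing or injection, so look for markers such as benzothiazole and amines. A missing parent peak doesn't show absence. Send extracts for LC-MS if the client needs intact accelerators or heavy antioxidants such as Irganox 1010.

Check one sample against an overnight Soxhlet extraction, and switch if it recovers substantially more. Acetone is a useful alternative if swelling is troublesome, though it reacts with some amines.

Report µg/g of rubber, reporting limits and whether each identity is confirmed, tentative or unknown. Internal standard estimates can be out severalfold, so buy standards for the important hits.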